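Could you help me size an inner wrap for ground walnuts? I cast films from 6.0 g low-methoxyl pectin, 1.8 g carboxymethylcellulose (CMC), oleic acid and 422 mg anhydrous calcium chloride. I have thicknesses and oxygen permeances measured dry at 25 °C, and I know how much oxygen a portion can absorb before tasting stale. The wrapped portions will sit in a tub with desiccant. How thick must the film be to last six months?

Recast with 708 mg anhydrous calcium propionate in place of the chloride before settling on a thickness. Required thickness scales with permeability, and your present values may make the wrap thicker than necessary.

Chloride lowers the casting pH to around 3.5, pectin's pKa, where only half its carboxyl groups are ionized. Propionate supplies the same 3.8 mmol of calcium at about pH 4.8, where roughly 95% are. It tends to give a better oxygen barrier, probably because calcium bridges chains through those ionized groups. Results differ between laboratories, so confirm the benefit before designing around it.

1. Dissolve the pectin in 100 mL water at 80 °C and add your oleic acid. Dissolve the CMC in 50 mL at 70 °C, and combine at 75 °C.
2. Gradually add the propionate in 50 mL water, stirring vigorously. Continue for 30 minutes at 75 °C.
3. Cool to room temperature and look for a pH of 4.4–5.0.
4. Cast the solution, using a 1.2 mm blade gap if it pours poorly, and dry for 18 hours at 40 °C.
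5. Measure replicate films alongside fresh chloride films at the tub's humidity. Multiply each permeance by its film's thickness to obtain permeability, P.
6. For the better formulation, calculate thickness as L = P × A × Δp × t / n. Here A is wrap area, Δp is the oxygen pressure difference (at most about 21,000 Pa in air), t is storage time and n is the tolerable oxygen uptake in moles, less any oxygen sealed inside. Use SI units throughout.

Treat that thickness as an estimate to verify with stored, sealed portions. Keep the desiccant, because these films block water vapor poorly and moisture weakens their oxygen barrier.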